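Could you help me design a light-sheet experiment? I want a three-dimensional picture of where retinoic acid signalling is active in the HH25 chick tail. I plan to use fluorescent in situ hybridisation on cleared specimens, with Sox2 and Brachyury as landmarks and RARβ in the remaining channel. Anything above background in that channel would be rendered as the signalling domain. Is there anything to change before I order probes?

Give that last channel to Crabp2. In conventional in situs of the late chick tailbud, RARβ stains only faintly even though retinoic acid (RA) signalling is active. Crabp2, another RA target, stains clearly there and weakens in most specimens when the pathway is blocked. Thresholding RARβ could leave responding tissue out of your rendering, however bright the trunk looks.

1. Hybridise with Crabp2 and your two landmark probes.
2. Use the landmarks and anatomy to locate the mesoderm progenitors, where you should expect activity.
3. Outline the Crabp2 domain, without converting voxel brightness into RA concentration. The readout is qualitative.
4. Draw the neural part of the chordoneural hinge separately. It expresses Crabp2 by this stage, but RA dependence has not been established for that site by itself.

If you later extend the model to another tissue, first compare explants of it cultured with vehicle or with RAR and RXR antagonists, looking for a fall in staining. For the tail, order Crabp2 and build the rendering from it.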